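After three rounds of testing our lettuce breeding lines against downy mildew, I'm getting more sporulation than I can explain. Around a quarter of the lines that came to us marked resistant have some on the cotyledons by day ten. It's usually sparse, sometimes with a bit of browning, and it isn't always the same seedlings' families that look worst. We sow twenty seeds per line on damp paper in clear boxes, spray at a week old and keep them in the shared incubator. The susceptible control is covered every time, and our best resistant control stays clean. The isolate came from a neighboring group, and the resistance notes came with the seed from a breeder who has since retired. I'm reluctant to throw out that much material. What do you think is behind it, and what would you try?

My best bet is incomplete resistance showing under a severe test, so don't discard the lines yet. Sparse sporulation with browning usually means the plant is recognizing Bremia but stopping it late, and cotyledons under heavy inoculum often allow a little through.

The shifting rankings suggest that dose or box conditions contribute. Use fresh spores counted to about 5 × 10⁴ per ml, hold at 15 °C with 12 to 16 hours of light, and put a logger inside a box, since shared incubators drift. Split each line across three randomized boxes with both controls, and score individual seedlings at days 7, 10 and 14.

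Next, the isolate may be mixed or differ from the one the breeder used, as "resistant" only applies to particular races. Your clean control may simply carry a different gene. Ask the neighbors for its race and run the current IBEB differentials alongside. Segregating seed is less likely, and would give a few heavily covered seedlings among clean ones.

The most telling quick check is to transfer spores from the sparse cases onto fresh seedlings of the same line, bulking them on the susceptible control if needed. Heavy sporulation suggests a virulent component, while another sparse, brown response supports incomplete resistance.

Keep lines that stay sparse, and test borderline ones on adult leaf discs or in the field, because some useful resistance barely shows in seedlings.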